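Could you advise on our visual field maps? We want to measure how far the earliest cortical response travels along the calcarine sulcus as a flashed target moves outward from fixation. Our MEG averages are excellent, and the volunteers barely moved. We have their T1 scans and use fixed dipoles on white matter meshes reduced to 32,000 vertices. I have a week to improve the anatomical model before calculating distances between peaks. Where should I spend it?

Spend it on white-to-pial link vectors, since orientation choices can displace peaks by around a centimeter. Recovering dense-mesh normals or averaging patches buys about 10° of rotation, under the approximately 15° MEG distinguishes, so fit is unlikely to improve. Links depart from white normals by about 25°. Reduce both surfaces using the same vertex indices, normalize each pial-minus-white position difference, and recalculate lead fields with those directions. Validation is still limited, so confirm that free energy rises by more than 3 over your current model, then measure your distances.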